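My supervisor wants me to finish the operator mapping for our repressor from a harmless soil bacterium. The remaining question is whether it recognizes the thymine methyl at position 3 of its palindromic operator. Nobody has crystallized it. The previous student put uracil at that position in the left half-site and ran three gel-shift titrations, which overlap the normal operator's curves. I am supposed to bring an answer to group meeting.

I cannot say no yet, because the repressor might offset the missing methyl by distorting the operator. I will make 60-base-pair duplexes with T:A, U:A, C:G or 5-methyl-C:G in the left half-site and replicate all four affinities. Then I will run DNase I on the T, U and methylcytosine versions, with no repressor and at saturation, using right-half protection to confirm occupancy. Uracil-specific cleavage appearing only with repressor would expose a changed complex. If methylcytosine restores what cytosine loses and footprints normally, I have support for recognition despite those overlapping curves.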